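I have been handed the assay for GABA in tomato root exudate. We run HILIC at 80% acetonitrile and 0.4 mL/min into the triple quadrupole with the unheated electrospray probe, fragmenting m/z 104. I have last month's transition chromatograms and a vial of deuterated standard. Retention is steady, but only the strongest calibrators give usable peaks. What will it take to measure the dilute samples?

My first impulse is to turn up the nebulizing gas. But with an unheated probe and this much acetonitrile, more gas and faster LC flow can shift nearly all the signal into [M+ACN+H]⁺, 41 units higher. Total signal could rise while 104 disappears, and my single transition would just suggest poor ionization.

So I need full scans, recording absolute intensities at 104 and 145 as I vary gas and flow. I will inject through the column, because flow injection can flatter the protonated ion. I will try maximum drying gas and a hotter desolvation line, though neither may bring 104 back.

If 145 still dominates, it becomes my precursor. I will pick fragments of GABA's skeleton, since plain acetonitrile loss is less selective, calibrate on area ratios to the deuterated standard's adduct, and fix the source settings.

The evidence for this comes from another amine on one instrument model, so I should compare both precursors in exudate and keep the better one. My lowest calibrator must show accuracy within ±20% and a CV of at most 20%.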